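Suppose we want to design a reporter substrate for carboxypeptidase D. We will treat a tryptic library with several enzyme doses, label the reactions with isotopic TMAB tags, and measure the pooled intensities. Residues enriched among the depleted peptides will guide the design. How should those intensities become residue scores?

Write intensity as remaining peptide times a channel's yield. For cleaved fraction c,

enzyme intensity / control intensity = (1 − c) × R,

where R is the ratio of yields. Equating loss with cleavage assumes R = 1. That holds roughly for most peptides, but those containing Cys, Tyr or His vary between channels independently of dose, so false losses could enter the scores. Excluding them is workable, although not shown to be superior. Remove them, unmodified forms too, score enrichment against the retained library, and design from those scores, marking the three residues untested.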